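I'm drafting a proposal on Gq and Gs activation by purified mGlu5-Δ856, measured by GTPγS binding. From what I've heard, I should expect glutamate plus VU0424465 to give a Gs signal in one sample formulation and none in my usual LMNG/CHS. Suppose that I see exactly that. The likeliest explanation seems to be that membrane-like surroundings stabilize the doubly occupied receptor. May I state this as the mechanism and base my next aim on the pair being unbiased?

No, neither claim follows from that result. You can state the effect firmly: in LMNG/CHS, this construct activates Gs with VU0424465, loses that response when glutamate is added, and continues to activate Gq. In bicelles, the pair activates Gs.

Stabilization by lipid is plausible but unproven. Gq activation also rises in bicelles, so the pair could truly favor Gq while a general increase in coupling lifts a weak Gs response into view. Your next aim would then rest on a false premise.

Make bias the question of that aim. Divide one purification between LMNG/CHS and 12% DMPC:CHAPSO bicelles at 2.8:1, which restore the response. Measure both G proteins without ligand, with each ligand at 10 µM and with both, alongside receptor-free bicelles. Within the bicelle data, ask whether the pair gives a lower Gs:Gq ratio than VU0424465 alone.

For the proposal, write that the loss of Gs activation depends on the assay environment, offer stabilization as a hypothesis, and put the ratio comparison first in the schedule.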